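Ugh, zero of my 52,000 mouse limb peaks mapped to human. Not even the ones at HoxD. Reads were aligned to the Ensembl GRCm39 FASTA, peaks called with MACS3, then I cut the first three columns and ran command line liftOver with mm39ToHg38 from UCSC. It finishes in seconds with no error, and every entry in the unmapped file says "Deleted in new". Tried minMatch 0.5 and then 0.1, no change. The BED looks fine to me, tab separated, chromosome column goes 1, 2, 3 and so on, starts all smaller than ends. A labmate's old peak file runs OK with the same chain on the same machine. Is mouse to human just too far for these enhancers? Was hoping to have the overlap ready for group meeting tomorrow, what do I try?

This is almost certainly a chromosome naming mismatch. Ensembl uses 1, 2, 3, while the UCSC chain expects chr1, chr2, chr3, so liftOver reports everything as deleted. Plenty of limb enhancers map to human.

1. Add the prefix, keep the main chromosomes and give each peak an ID: `awk 'BEGIN{OFS="\t"} $1~/^([0-9]+|X|Y)$/ {print "chr"$1,$2,$3,"peak"NR}' peaks.bed > peaks.chr.bed`
2. Rerun with `liftOver -minMatch=0.1 peaks.chr.bed mm39ToHg38.over.chain.gz lifted.bed unmapped.bed`
3. Check that the HoxD peaks land on human chr2.
4. Before intersecting, confirm that your human peaks are hg38 and also use the chr prefix.

GRCm39 and mm39 share coordinates, so you don't need to realign. For tomorrow, show the fraction that lifts separately from the fraction overlapping human peaks.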